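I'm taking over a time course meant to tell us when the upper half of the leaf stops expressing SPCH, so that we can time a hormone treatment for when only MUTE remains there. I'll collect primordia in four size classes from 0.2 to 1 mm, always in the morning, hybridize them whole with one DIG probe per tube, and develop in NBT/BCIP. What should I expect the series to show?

I'm being asked to date a disappearance. Things that dwindle usually drop out of view before they are gone, so the date obtained depends on the detector as well as the process, and its error runs early.

If SPCH withdraws towards the base as these leaves grow, the upper half may pass through a stage with just a few expressing cells. Those are the cells that colorimetric whole mounts can fail to show, probably a matter of sensitivity. So I might get a tidy retreat of purple, followed by a convenient window with only MUTE above the midpoint, and part or all of that window could be false. We would then treat tissue that still expresses SPCH and attribute the response to later stages. The evidence is too thin to say how early my estimate would be, or whether our species is affected at all.

I'll therefore follow the SPCH boundary with tyramide-amplified fluorescence, and treat the MUTE tubes likewise. One probe per tube is still fine. I need a peroxide quench, mouse anti-DIG, a peroxidase-linked secondary and Alexa Fluor 488 tyramide, adjusted until the sense samples are blank. Then come two days in 1% Calcofluor White in ClearSee, and confocal stacks covering each whole primordium. I'll count positive epidermal cells above the midpoint in every size class and choose the treatment stage from those counts.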